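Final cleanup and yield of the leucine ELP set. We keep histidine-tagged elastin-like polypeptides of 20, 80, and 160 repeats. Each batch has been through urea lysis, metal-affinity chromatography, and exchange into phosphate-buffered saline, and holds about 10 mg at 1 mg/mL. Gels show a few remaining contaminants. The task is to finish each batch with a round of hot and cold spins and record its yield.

A yield recorded after ordinary cold resuspension could make the 20-repeat construct look like a poor producer. It can remain aggregated well below its assembly temperature and leave with the contaminants. The two longer constructs normally redissolve with gentle mixing, but handle the shortest as follows.

1. Dilute it to 30 mL while cold. Cycling can fail above approximately 0.4 mg/mL, and dilution after precipitation may not rescue it.
2. Have the centrifuge ready before warming, and chill the pellet as soon as the spin ends. This limits time above the transition, which can lie below room temperature.
3. Resuspend in 30 mL of ice-cold buffer and sonicate in an iced bath for an initial 30 minutes. This step matters most, since cooling alone may not release the chains.
4. Centrifuge a small portion cold and examine pellet and supernatant by gel. Experience elsewhere is mixed, and the gain from sonication has not been quantified.
5. If the pellet retains ELP, repeat sonication with extra cold buffer. Only then spin the batch and record the yield.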